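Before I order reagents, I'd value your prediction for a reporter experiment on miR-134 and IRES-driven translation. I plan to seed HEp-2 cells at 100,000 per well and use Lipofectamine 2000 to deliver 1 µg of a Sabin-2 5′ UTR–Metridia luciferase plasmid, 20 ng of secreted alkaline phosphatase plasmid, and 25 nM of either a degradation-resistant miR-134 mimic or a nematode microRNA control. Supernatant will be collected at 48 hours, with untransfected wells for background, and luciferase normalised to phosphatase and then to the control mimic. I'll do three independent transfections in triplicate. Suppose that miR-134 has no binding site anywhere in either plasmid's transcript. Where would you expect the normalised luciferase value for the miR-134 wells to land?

A microRNA mimic represses a transcript by guiding Argonaute to a complementary site. With no site in either transcript, miR-134 has no direct way to lower luciferase or phosphatase, so both should behave as they do with the nematode control.

What about indirect effects? A stable mimic will repress some host genes over 48 hours, and I wonder whether that could drag luciferase down anyway. But both mimics are at the same moderate 25 nM, so the burden of transfection and competition for Argonaute should be similar. Both reporters are also secreted and accumulate in the same supernatant, so changes in cell number, general protein synthesis or secretion should largely cancel in the ratio.

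To move that ratio substantially, miR-134 would have to affect one reporter selectively, for example by depleting a limiting factor that the viral 5′ UTR needs. That is possible, but microRNAs usually reduce individual proteins only modestly, and nothing here points to such a target. I wouldn't build a prediction around it.

That leaves mostly the ordinary scatter between transfections, perhaps 10–20% as a rough guide, which your three independent experiments will let you estimate. After background subtraction and both normalisations, I expect the miR-134 wells to land at about 1.0, or 100% of control, with individual experiments falling roughly between 0.8 and 1.2.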